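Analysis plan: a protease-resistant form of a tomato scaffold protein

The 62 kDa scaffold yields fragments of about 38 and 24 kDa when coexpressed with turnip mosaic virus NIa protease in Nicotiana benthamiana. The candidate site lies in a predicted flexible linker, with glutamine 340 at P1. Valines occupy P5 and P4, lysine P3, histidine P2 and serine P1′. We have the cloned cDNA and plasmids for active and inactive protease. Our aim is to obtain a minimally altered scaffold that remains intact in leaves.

**Sequence assessment.** We will write out the conventional Q340A mutant from P8 to P3′ and examine cuts displaced by one or two residues in each direction. A register will be flagged if it has valine at P4 and alanine, serine, glycine or threonine at P1′, whether or not P1 is glutamine. Asparagine at P6 or a basic P2 will add suspicion.

The register one residue upstream meets these criteria. The original P5 valine becomes P4, lysine becomes a basic P2, histidine 339 becomes P1, and the introduced alanine becomes P1′. Because NIa occasionally accepts unusual P1 residues, Q340A could create a site while removing the original one.

**Construct choice.** Our primary candidate will therefore be H339A/Q340A, which we will rescan before cloning. The upstream register will keep its valine and small P1′ but lose the histidine after which cutting is suspected. Had no shifted register been flagged, Q340A would have been a reasonable first choice.

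**Assay.** Wild type, Q340A and H339A/Q340A will be built in the same isoform with different tags at the two ends, because one fragment may barely accumulate. All three will be tested together against active and inactive protease. Separately expressed fragments will serve as size markers.

**Interpretation.** A well-expressed variant will be scored as resistant only if neither tag reveals protease-dependent fragments while the wild type is cut. Increased full-length signal will not suffice, since partial cleavage also produces it. Fragments of wild-type size from Q340A will not identify the bond cut, because gels cannot resolve one residue. That assignment will require terminal sequencing or mass spectrometry.

**Limits.** Support for the double substitution is narrow, and the upstream cut is inferred rather than mapped. Any resistance claim will apply only to the protease tested. Plum pox protease would need a separate assay.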